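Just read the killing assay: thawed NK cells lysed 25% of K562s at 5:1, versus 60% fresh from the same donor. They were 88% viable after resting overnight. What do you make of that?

This looks like the usual loss of NK function after cryopreservation. Cells can exclude a viability dye yet migrate and kill poorly, and an overnight rest often restores only part of their activity. The 88% can also flatter them, because cells that disintegrated overnight are no longer counted. I would repeat it before trusting the size of the drop, with three possibilities in mind.

1. The survivors probably haven't recovered, especially if they rested without cytokine. Try 1 to 2 million cells per mL with IL-2 at 100 to 200 IU/mL or IL-15 at 5 to 10 ng/mL for 24 to 48 hours. Treat fresh controls alike, since both cytokines boost killing.
2. Freezing or thawing may have caused avoidable damage. Count live cells at thaw and after resting, and revisit the process if you recover less than about half of those frozen. Keep time in DMSO short, cool at 1 °C per minute, thaw quickly, dilute gradually in warm medium and spin at about 300 g.
3. The assays may differ if run on separate days. Set the 5:1 ratio from live NK counts after resting, use log-phase K562s, and check that spontaneous and maximum lysis were comparable.

For the next run, split one vial into rests with and without cytokine, then test at 24 and 48 hours in a four-hour assay at 10:1, 5:1, 2.5:1 and 1.25:1, ideally alongside fresh cells. The curves will show how many more thawed cells you need for equal killing. Add CD107a staining in separate wells if you can: a weak response suggests impaired target engagement or activation, while normal degranulation with poor lysis would send me to perforin and granzyme B.

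If cytokine restores killing, make that rest standard. Otherwise, use fresh cells or expand them after thawing when you need full potency, and compare frozen samples only with other frozen samples.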